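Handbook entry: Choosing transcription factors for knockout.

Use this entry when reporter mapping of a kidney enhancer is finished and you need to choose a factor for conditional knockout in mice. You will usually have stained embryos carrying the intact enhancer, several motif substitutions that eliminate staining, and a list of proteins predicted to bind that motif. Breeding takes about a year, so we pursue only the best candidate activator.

1. Before choosing mice, delete the motif with its surroundings. Independent substitutions can all silence an enhancer that works without the region, possibly because local damage disables the remainder.
2. If deletion also reduces staining, shortlist the factor, remembering that neighboring sites went too.
3. If staining survives, invert 50–80 bp around the motif, with and without a substitution. Activity in both favors local disruption, although precedent is thin.
4. Before dropping the candidate, especially without rescue, mutate neighbors alone and with the substitution. Increased or restored staining suggests that deletion removed both an activator and a repressor.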